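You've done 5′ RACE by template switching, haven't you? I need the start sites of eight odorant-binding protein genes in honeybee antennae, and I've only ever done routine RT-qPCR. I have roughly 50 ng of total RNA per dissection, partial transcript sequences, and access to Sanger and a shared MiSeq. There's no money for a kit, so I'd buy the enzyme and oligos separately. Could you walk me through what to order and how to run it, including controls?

I haven't run it myself, but the method is well established, and 50 ng should be plenty because antennal odorant-binding protein transcripts are usually abundant. One cDNA reaction can serve all eight genes.

Order a template-switching reverse transcriptase such as Maxima H Minus, RNase inhibitor, dNTPs, a hot-start proofreading polymerase and anchored oligo(dT). You also need a switching oligo with a 5′ biotin block, a PCR handle and three 3′ riboguanosines, plus a primer matching that handle. Design two nested antisense primers per gene, with melting temperatures near 65°C, ideally 200 to 400 bases from the expected start. Check them against the honeybee genome to avoid paralogues.

Heat 50 ng of DNase-treated RNA with oligo(dT) and dNTPs at 70°C for five minutes, then chill. Add buffer, inhibitor, 100 units of enzyme and switching oligo to make 10 µl, with each oligo at 1 µM and dNTPs at 1 mM. Incubate at 42°C for 90 minutes, then 85°C for five. Keep the switching oligo in aliquots at −80°C.

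Dilute the cDNA fivefold and use 2 µl per 25 µl PCR with the handle and outer primers. Run about 30 cycles, touching down from 70°C to your annealing temperature. If the band is weak or messy, dilute it a hundredfold and run 15 to 20 cycles with the inner primer.

Include no-RT, no-switching-oligo, no-template and handle-primer-only controls, none of which should give your band. Use an internal amplicon as a positive control. If that works but RACE fails, suspect the switching step or antisense primer.

Sanger sequence clean bands with the inner primer. The start lies just after the oligo's Gs, and an extra G absent from the genome supports a capped end. Traces that turn mixed near the junction usually mean multiple starts, so add Illumina tails and pool those on the MiSeq. Confirm each start in a second dissection, and distrust any immediately after a genomic G run, where the oligo can invade.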